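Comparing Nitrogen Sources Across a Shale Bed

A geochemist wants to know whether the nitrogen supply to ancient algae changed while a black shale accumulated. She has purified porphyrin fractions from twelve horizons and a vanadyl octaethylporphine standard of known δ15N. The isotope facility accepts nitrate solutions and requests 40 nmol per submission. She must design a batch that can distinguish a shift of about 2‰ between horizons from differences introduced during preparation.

The comparison depends on complete conversion, because partial oxidation can fractionate nitrogen and imitate an environmental shift. The most important choice is the reagent. Low yields with persulfate alone invite the conclusion that porphyrins are too insoluble to digest, yet strongly alkaline persulfate converts nearly all of this dried standard without ultraviolet treatment. Insufficient base is the probable, though unproven, cause of poor recovery: decomposing 0.05 M persulfate consumes about 0.1 M hydroxide.

1. Dissolve 1.35 g of recrystallized potassium persulfate and 2.0 g of NaOH per 100 mL, giving 0.05 M and 0.5 M, respectively.

2. Divide the nitrate target by four to obtain the pigment required, here 10 nmol. Allowing for a supposed 10% yield would produce about 400 nmol of nitrate. Such oversized standards would conceal blank effects that matter in smaller samples.

3. Split the standard and representative shale fractions. Irradiate one portion of each with ultraviolet light for six hours in dichloromethane.

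4. Dry all portions completely in combusted vials. Add about 1 mL of reagent, seal tightly, and autoclave, starting with 55 minutes at 120°C.

5. Take blanks through the entire preparation. Use little solvent, since it can supply most of the contaminating nitrogen.

6. Determine nitrate by chemiluminescence. In moles, yield equals (nitrate − blank)/(4 × pigment). Investigate alkalinity first if recovery is poor.

7. Obtain δ15N by the denitrifier method, and look for agreement within about 0.4‰ between the standard and its elemental analyzer value.

Evidence for omitting irradiation is thin and does not extend to natural extracts, other metal complexes, or much heavier organic loads. The shale fractions should therefore be irradiated unless their splits agree in both yield and δ15N. With consistently high recovery, small blanks, and replicate scatter well below 2‰, the geochemist can interpret a shift of that size as a feature of the rock.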